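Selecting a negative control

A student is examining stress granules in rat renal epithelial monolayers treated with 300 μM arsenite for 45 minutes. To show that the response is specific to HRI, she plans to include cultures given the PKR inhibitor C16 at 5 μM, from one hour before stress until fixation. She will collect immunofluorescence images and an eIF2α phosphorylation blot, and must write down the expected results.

She should expect strong phosphorylation but few or no granules. Reasoning from kinase specificity gets the blot right and the images wrong, because phosphorylation does not guarantee assembly. C16 also causes nuclear RNA-binding proteins, including HuR and TIA-1, to accumulate in the cytoplasm. Actinomycin D produces the same shift and likewise suppresses granules, possibly because the arriving proteins bind excess free mRNA.

The essential addition is a HuR stain of four groups: vehicle, C16, arsenite with vehicle, and arsenite with C16. For each cell, calculate R = mean nuclear intensity ÷ mean cytoplasmic intensity. A lower R than in the matching vehicle group indicates relocation. Granules should be measured with endogenous YB-1, a mainly cytoplasmic marker, as their total area multiplied by their mean intensity above the surrounding cytoplasm.

Genetic depletion of PKR makes a better specificity control. A gentler C16 treatment is suitable only if shown to inhibit PKR without lowering R. The ratio serves as a warning sign, since relocation has not been proved to cause the suppression.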